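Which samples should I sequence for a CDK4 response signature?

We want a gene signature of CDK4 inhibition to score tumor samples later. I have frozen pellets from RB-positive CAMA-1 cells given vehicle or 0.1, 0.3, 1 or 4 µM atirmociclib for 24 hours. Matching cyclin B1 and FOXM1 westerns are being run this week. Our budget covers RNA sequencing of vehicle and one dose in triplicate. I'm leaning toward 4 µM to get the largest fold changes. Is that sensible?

Best answer: Sequence the lowest dose that brings your markers near their minimum and gives a clean G1 arrest, which will probably be one of the middle doses.

Atirmociclib favors CDK4 over CDK2 and CDK1 by a few hundredfold, and 4 µM may exhaust that margin. Cells can then accumulate in G2/M, where cyclin B1 and FOXM1 are high. Expect those bands to be partly restored in your last lane. A signature built there could understate the repression of mitotic genes and include responses to other kinases, and every tumor score would inherit those errors.

Before submitting RNA, plot the westerns without imposing a steadily falling curve. Repeat the treatments for DNA staining, phospho-RB and cell counts, with an RB-deficient line alongside. Reject any dose that raises the G2/M fraction or substantially inhibits that line. Afterward, confirm key signature genes by qPCR using a more selective inhibitor.

The link to other CDKs is inferred rather than proven, and the threshold depends on the line and timing, so make the choice from your CAMA-1 data.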